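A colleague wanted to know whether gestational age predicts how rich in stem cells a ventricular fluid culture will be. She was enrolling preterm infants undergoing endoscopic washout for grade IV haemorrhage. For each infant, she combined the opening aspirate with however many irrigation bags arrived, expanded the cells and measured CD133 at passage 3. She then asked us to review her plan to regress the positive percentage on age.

The regression should wait, because these percentages may partly reflect how much wash entered each culture. Irrigation fluid typically produces less than half the CD133-positive proportion that undiluted cerebrospinal fluid does, even after three passages. Variable mixing could therefore create or hide an age trend. For future infants, have the first syringe capped before irrigation starts, culture it alone and use its passage 3 value. Analyse the existing pooled cultures separately. Support for the fraction effect is still limited, so check it by growing each infant's wash in separate flasks.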